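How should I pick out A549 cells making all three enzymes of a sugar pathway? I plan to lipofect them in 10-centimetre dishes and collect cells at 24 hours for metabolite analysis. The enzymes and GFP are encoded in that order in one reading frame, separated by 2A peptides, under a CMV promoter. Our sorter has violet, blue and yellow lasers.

Best answer: Sort on GFP. Asking one colour to speak for several genes is risky when those genes can be expressed independently, because incomplete cells then dilute the measurement. With three separate lipofected plasmids, only about half of expressing A549 cells detectably express the lot, and each plasmid needs a reporter.

Your genes share one transcript and one reading frame, however. A ribosome reaches GFP by translating the three enzymes first, so green fluorescence is evidence that the cell has made them all. There is no second plasmid whose expression could be missing. Set the threshold on mock-transfected cells, exclude dead cells and doublets, and collect the green population.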